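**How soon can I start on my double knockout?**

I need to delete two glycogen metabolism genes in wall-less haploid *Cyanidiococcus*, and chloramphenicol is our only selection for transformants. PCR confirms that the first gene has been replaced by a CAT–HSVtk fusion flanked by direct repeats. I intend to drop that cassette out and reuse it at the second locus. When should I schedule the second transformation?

**Best answer:** Allow about three weeks plus cloning time, provided you counterselect with 5-fluoro-2′-deoxyuridine (5-FdU). Ganciclovir, though effective in *Galdieria*, leaves marked *Cyanidiococcus* dividing, so your recipients would still resist chloramphenicol and the second selection would be useless.

Put 10 µg/mL 5-FdU in acidic medium without chloramphenicol. These conditions come from one background, so check on day 7 that most marked cells have died while treated wild type survives. Keep the flask for outgrowth near day 21. Retransform only a clone that is chloramphenicol-sensitive and shows excision by flanking and cassette-specific PCR.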